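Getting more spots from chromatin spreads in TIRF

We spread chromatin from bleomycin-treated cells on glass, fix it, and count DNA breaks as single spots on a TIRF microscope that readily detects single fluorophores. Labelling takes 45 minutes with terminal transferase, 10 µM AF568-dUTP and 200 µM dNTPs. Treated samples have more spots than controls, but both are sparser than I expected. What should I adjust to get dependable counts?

Most people would turn up the laser, or add more spacer dNTPs to grow longer, brighter tails. Neither helps an end that carries no fluorophore, and extra dNTPs can reduce your count. The likely reason is that the transferase incorporates ordinary nucleotides far more quickly than ones with a large dye attached. At your twentyfold excess, it may build many tails from ordinary nucleotides alone. Such mixes suit apoptosis staining, where partial labelling is enough.

Aim to get some dye onto as many ends as possible. Raise AF568-dUTP to 50 µM, cut the dNTPs to 10 µM altogether, and let the reaction run for around 12 hours at 37 °C. Use a light-tight, thoroughly humid chamber, then wash three times with PBS.

Treat this as a starting point, because it was worked out qualitatively in fixed cells and nobody can tell you what fraction you are missing now. Make several spreads from one damaged batch and try different times and dNTP levels. Pair each with an enzyme-free spread to reveal dye sticking to the glass. Pick a condition where that background is low and the net spot count has flattened out.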